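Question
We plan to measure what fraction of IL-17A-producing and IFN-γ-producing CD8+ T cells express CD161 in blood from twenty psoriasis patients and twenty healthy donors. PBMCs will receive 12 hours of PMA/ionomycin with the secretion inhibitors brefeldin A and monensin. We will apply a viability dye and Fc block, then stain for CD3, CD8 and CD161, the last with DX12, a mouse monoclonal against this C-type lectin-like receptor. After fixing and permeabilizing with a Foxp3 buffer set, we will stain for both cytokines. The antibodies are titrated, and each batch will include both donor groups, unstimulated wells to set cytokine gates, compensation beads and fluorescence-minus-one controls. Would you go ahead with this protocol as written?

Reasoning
The number you want depends on CD161 after stimulation still marking the cells that carried it in blood, so let's follow a cell through the protocol. Could the Foxp3 buffer destroy the epitope? DX12 is already bound by then, so I'd drop that. Could batch variation create a disease effect? Both groups are in every batch. PMA can dim CD3 and CD8, but those populations usually remain separable.

That leaves the twelve hours before staining. From general knowledge of this receptor, rather than anything in your description, surface CD161 can fall with strong activation. Meanwhile, brefeldin A and monensin obstruct delivery of replacement protein. A cell could therefore start out CD161-positive, make plenty of IL-17A and finish looking negative. The loss might be greatest in the very responders you are counting. In addition, many CD161-bright CD8 cells are MAIT cells, which are prone to activation-induced death, and a viability dye would simply exclude those casualties.

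Would your controls rescue this? Fluorescence-minus-one controls locate background but cannot identify formerly positive cells. Unstimulated wells could reveal an overall drop, but they contain almost no cytokine producers, so they cannot correct your fraction. Nor must the error cancel between groups, since patients' cells may respond differently.

Staining before stimulation is tempting, but bound antibody can trigger internalization, and its fluorescence must survive the culture. A shorter stimulation reduces the opportunity for both receptor loss and death, and four to five hours normally suffices for these cytokines. It still needs testing on cells whose starting identity is known.

So I would not run it as written. I think the risk is substantial, although I cannot predict its size. First sort CD161-positive and CD161-negative CD8 cells from a few patients and controls, stimulate them separately for four hours, restain, and see whether the cytokine producers still fall in their original gates. Run the cohort at four hours if they do, and otherwise let sorting before stimulation define CD161 status, weighting each fraction by its starting abundance.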